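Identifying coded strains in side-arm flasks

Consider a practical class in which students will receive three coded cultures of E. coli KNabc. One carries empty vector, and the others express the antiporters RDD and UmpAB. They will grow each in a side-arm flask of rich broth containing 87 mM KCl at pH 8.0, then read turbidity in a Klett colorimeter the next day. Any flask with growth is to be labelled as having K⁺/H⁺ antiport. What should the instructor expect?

All three flasks will become cloudy. RDD and UmpAB will give higher readings, but this much KCl allows the vector strain to grow at pH 8.0, and the class's rule will mislabel it. The difference is one of degree whichever instrument measures it. Making the broth pH 8.5 suppresses the vector at the risk of suppressing a true positive too.

For an all-or-none result, prepare 1.0% tryptone, 0.5% yeast extract and 100 mM HEPES–Tris, pH 8.0, adding no KCl or NaCl. Use a 1% inoculum grown to OD600 1.0 at pH 7.0, also without added KCl. After 24 hours at 37 °C, expect growth from the two antiporter strains and none from the vector.

Include the sodium-only antiporter NhaD from Halomonas alkaliphila, which should also fail, and pH 7.0 flasks, which should all grow. With uncharacterized genes, growth would need confirmation by transport assay, and failure would not exclude antiport. For this class, check the batch with labelled controls and issue the broth without added KCl.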